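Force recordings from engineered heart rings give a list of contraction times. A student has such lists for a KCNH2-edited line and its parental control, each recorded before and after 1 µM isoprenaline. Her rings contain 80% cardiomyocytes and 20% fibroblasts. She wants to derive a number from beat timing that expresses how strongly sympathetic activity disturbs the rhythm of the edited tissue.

Fuse variant-carrying sympathetic organoids to the rings for six weeks, apply 30 µM nicotine under 100 nM atropine, and measure the first 30 seconds. This follows from how the intervals arise.

Beat times t(i) give intervals I(i) = t(i+1) − t(i). Define D = SD(intervals after challenge) − SD(baseline intervals), where SD is the standard deviation. Extra beats raise D, but so can smooth acceleration, so inspect the traces.

During sympathetic activity, D depends on how neurons fire, what they release locally, and how muscle responds. Isoprenaline probes only the muscle, yet KCNH2 variants can also increase neuronal firing. D can therefore be negative with isoprenaline and positive with neuronal stimulation.

To include every link, nicotine excites the neurons, atropine blocks muscarinic input from cholinergic cells, and the short window avoids diluting a transient response. Compare all-mutant with all-control tissues for the total effect. Then hold the muscle at the control genotype, so that D(mutant neurons) − D(control neurons) estimates the neuronal contribution.

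D may stay positive under propranolol despite a neuronal trigger. Co-transmitters could explain this, but that remains unproven.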